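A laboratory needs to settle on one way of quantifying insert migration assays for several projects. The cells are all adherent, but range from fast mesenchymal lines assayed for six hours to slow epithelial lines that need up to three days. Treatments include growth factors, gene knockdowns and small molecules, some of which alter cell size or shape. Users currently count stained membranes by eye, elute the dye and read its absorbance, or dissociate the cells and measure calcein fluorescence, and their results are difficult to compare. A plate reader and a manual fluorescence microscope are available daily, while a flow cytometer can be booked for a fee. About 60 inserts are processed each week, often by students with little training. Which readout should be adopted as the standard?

Adopt automated counting of stained nuclei on the membrane underside, using the fluorescence microscope. Nuclear counts are largely independent of cell size and shape, whereas eluted dye and calcein signals can change with treatment even when cell number does not.

- Swab the upper surface, fix in 4% formaldehyde for 15 minutes, and stain with 1 µg/mL DAPI for 10 minutes.
- Photograph five predetermined fields at 10x, with triplicate inserts per condition.
- Count with one shared Fiji macro, validated against manual counts for each line.
- Report cells per mm² and fold change over the same-day control.

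Allow roughly four to five hours of imaging weekly. Fixed inserts keep for several days in PBS, cold and dark, so imaging can be batched. Have students check the top surface before imaging, since incomplete swabbing inflates counts.

Set seeding density and duration per line so nuclei stay separate. For assays beyond about 24 hours, count a parallel plate with the same treatments, because proliferation or death can masquerade as altered migration.

In these longer assays, cells can also cross and drop off, especially with serum on top or treatments affecting adhesion or the cytoskeleton. For each new line or treatment, count floor and floating cells in the lower well. Unless negligible in every group, report them separately and summed with the underside, scaling field counts to each surface's full area first.

Calcein is better for large screens, provided each condition has its own standard curve and hits are confirmed by counting. Flow cytometry earns its fee mainly when mixed populations must be distinguished.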